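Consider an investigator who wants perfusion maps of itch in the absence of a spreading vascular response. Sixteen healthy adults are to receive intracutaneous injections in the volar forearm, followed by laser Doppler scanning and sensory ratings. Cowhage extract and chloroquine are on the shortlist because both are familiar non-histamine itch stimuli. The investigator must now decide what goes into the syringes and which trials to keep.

Replace both shortlisted agents with β-alanine or BAM8-22. Chloroquine flares widely on injection, and cowhage earns its quiet reputation only on spicules. These dilate about 1 cm², against roughly 10 cm² for injected extract, which also hurts more often. Widespread flare requires mechano-insensitive C-fibres, so if the favoured account is correct, the extract is recruiting some of them.

One serviceable preparation is 8.9 mg/mL β-alanine or 0.04 mg/mL BAM8-22 in sterile synthetic interstitial fluid, pH 7.4. Give 50 µL per site, 10 minutes apart, including vehicle as an injection control and histamine as a positive control. Scan beforehand and at 1.5 and 3.5 minutes. Obtain separate 0–10 itch and pain scores every 10 seconds for 6 minutes. Mild itch occurs in about four people out of five, and mild pain in about two out of three.

Treat 1 cm² of raised perfusion as an initial dividing line, remembering that local erythema can slightly overrun it. The investigator should inject the replacement agents and keep trials that combine itch with a confined response.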